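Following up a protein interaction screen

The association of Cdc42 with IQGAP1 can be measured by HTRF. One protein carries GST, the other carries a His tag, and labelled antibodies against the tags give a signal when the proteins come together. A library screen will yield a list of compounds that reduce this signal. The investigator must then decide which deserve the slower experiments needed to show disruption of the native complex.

Most investigators would first put both tags on Cdc42, omit IQGAP1, and discard anything that still lowers the signal. With no interaction to disrupt, such activity seems to prove interference. In this system, however, the rule discards some compounds that do disrupt the native complex. They lower the signal from dual-tagged Cdc42 but spare the tags alone, so rejection should rest on a tag-only control.

Begin with dose responses against dual-tagged Cdc42 and His-GST, each at 100 nM, using identical antibodies and buffer. Reject compounds that lower His-GST at doses similar to those active in the screen. Keep those that spare it, including those that affect neither control. This is the decisive step.

For hits that lower only dual-tagged Cdc42, test binding directly. The pattern has been linked to binding only among leads already confirmed by co-immunoprecipitation, and aggregation or unfolding could also produce it. One option is microscale thermophoresis of GST-free Cdc42 beside an unrelated protein with the same tag and label. Mix 100 nM labelled protein 1:1 with compound to give 244 nM to 500 µM compound, stopping at the solubility limit. Advance hits when only Cdc42 responds with dose, and deprioritise them when both proteins respond alike. Binding can require about ten times the HTRF dose, so let co-immunoprecipitation settle any flat curve cut short by solubility.

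Next, add compound to lysate at 50 µM and measure native co-immunoprecipitation normalised to bait, retesting from 0.2 to 50 µM. Finally, treat serum-starved cells with 50 µM compound for 2 h, add 100 ng/mL EGF for 10 min, and measure active Cdc42. This last test is needed because a compound can show the control pattern yet leave activation largely intact.

Carry forward as disruptors the compounds that reduce the native complex, and choose those that also block activation for work on Cdc42 signalling.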